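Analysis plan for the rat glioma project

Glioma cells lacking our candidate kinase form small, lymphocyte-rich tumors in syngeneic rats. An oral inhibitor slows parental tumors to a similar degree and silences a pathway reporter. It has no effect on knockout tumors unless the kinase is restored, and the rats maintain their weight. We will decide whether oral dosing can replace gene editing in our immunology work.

These controls cannot establish a shared mechanism, because an oral drug also reaches leukocytes and may reduce infiltration while still slowing growth. Evidence for such reversals is limited and inconsistent, so we will test our own model.

For both drug and deletion, we will divide mean tumor volume by the matching control mean, in normal and Rag2-deficient rats, and test the intervention-by-host interaction on log volumes. Ratios approaching 1 only in deficient rats indicate dependence on adaptive immunity. We will also count CD45+ cells per milligram around dosing day five. Replacement requires agreement in both immune dependence and direction of infiltration.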